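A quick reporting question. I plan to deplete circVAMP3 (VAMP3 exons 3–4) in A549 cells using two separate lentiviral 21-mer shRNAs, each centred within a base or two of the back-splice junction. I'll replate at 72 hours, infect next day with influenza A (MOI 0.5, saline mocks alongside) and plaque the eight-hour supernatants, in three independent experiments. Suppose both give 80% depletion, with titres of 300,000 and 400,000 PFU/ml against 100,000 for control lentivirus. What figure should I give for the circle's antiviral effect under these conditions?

The first step to trace is where the hairpins act. Linear VAMP3 messenger RNA contains exons 3 and 4, so its silencing could in principle change viral yield. However, only the circle joins the end of exon 4 to the start of exon 3. A centred 21-mer matches only about 9–12 consecutive bases at either site in the linear transcript, too few for efficient cleavage. Seed-mediated repression remains possible but is generally weak in coding sequence, making VAMP3 loss an unlikely explanation for a threefold change. Linear-specific qPCR on the same RNA would document this.

Transduction and replating are shared with the control lentivirus. The eight-hour supernatant then samples infectious virus released in approximately one cycle, leaving cell-associated virus behind in every group. The ratios are therefore measures of released infectious yield: 300,000/100,000 is 3, and 400,000/100,000 is 4. About 20% of the circle remains, but scaling up to complete loss would assume a dose response that has not been measured.

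Report that about 80% depletion of circVAMP3 increased infectious influenza A yield three- to fourfold, or about 0.5–0.6 log10, in A549 cells at eight hours and MOI 0.5, giving each hairpin's value separately. Equivalently, cells with normal circle levels released about 67–75% less infectious virus than depleted cells.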